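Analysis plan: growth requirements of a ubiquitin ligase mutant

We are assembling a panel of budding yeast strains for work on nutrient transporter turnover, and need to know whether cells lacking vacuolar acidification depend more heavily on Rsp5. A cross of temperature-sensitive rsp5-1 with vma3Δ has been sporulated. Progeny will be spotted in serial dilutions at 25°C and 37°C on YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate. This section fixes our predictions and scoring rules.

We predict that rsp5-1 alone will grow at both temperatures, and that rsp5-1 vma3Δ will grow very poorly at 37°C. Although RSP5 is essential, pH 5 YEPD suppresses this allele's temperature sensitivity. Requiring an empty rsp5-1 row at 37°C would therefore make us discard valid plates.

1. We will first spot rsp5-1 and wild type on buffered and unbuffered YEPD at both temperatures. Mutant growth at 37°C confined to the buffered plate will count as suppression. Growth on both media will prompt checks of the strain and incubator.
2. We will isolate independent spores of all four genotypes at 25°C, confirming the vma3Δ phenotype by poor growth at pH 7.5.
3. Every pH 5 test plate will carry wild type, both single mutants and the double mutant at matched starting densities.
4. We will express each mutant's fitness relative to wild type on that plate. The expected double mutant fitness is the rsp5-1 value multiplied by the vma3Δ value. A clear shortfall across independent spores will count as a negative interaction. We will never substitute an rsp5-1 value from unbuffered medium, since a value near zero would conceal any further defect.
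5. Any claim about transporter turnover will require a direct assay, because growth does not show that every Rsp5 function has recovered. We will shift vma3Δ in parallel and use FM 4-64 uptake to check for a general endocytosis block.

Support for suppression is qualitative and limited to rsp5-1 and the phosphatase allele glc7-12, so step 1 decides whether it holds in our background. We do not require wild-type colony size. We will also describe the effect as dependent on the medium, since attributing it to acidity would require varying pH at matched salt concentration.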